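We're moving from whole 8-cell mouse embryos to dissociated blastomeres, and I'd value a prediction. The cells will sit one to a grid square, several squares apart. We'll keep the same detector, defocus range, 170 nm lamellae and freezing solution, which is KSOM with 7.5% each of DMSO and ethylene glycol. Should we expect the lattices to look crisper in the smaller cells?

Crystalline ice would be the usual fear, but small, widely spaced cells in that solution should vitrify comfortably. What catches my eye is that you're easing a problem while keeping the countermeasure at full strength. When a countermeasure has its own cost, you go on paying until you reduce it, and nothing fails to remind you.

So expect good ice and much the same contrast as before. Cryoprotectant makes the solvent look more like protein, and you'll image the same concentration through the same thickness. You could wrongly decide that dissociation has nothing to offer for image quality.

The opportunity is that these cells vitrify reliably with just 2.33% of each agent. The limit is close by, since 1.75% gives incomplete vitrification. Load them for 3 minutes at 1.75% of each and 3 minutes at 2.33%, then plunge. Contrast should improve, and probably alignment too, although I can't promise a figure. Try neighbouring doses as well, and keep the smallest that your freezer vitrifies consistently.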